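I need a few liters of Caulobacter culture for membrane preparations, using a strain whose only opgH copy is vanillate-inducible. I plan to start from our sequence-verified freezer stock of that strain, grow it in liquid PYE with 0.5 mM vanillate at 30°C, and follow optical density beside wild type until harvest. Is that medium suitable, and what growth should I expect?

Use PYE with vanillate as planned, and expect growth like wild type. The trouble with PYE arises during construction, when strains with engineered OpgH expression can fail to be recovered there yet be obtainable in M2G minimal medium. You are starting from a finished, verified strain and adding no reporter or allele, so that concern doesn't apply.

Keep 0.5 mM vanillate in the starter and every large flask, because depletion is lethal. Then scale up in PYE and harvest at your usual density.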